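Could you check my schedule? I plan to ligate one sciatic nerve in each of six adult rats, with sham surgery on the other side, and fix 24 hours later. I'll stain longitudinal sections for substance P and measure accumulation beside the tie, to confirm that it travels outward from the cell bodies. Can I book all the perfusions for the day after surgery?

Surgical handling might alter staining, but your sham side covers that. I did pause over the single early endpoint, since a cutoff suited to quick responders makes slow ones look inert. Some cancer lines appear resistant to an inhibitor of the enzyme MTAP at six days and prove sensitive at twelve.

That error requires a response slower than the time allowed. It arises in the Aplysia esophageal nerve at about 15°C, where a day of ligation changes nothing visible, and you must wait three days and look for fading on the disconnected side.

You, however, are using rat sciatic nerve, a classic preparation for fast transport. At mammalian body temperature, substance P collects above a tie within hours and is obvious by a day. Book the perfusions at 24 hours, and compare the buildup on the spinal side with the matching sham segment.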